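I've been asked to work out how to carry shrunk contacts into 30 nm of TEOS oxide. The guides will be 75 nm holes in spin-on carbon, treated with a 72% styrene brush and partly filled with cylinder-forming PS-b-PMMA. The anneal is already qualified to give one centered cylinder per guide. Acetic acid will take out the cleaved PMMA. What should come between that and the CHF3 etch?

Cylinder placement is the obvious anxiety, but the qualified anneal covers it. What it doesn't cover is the bottom, where the same surface treatment meets a different substance. Two substrates can keep opposite preferences after identical treatment, and linked polymer blocks will arrange themselves to satisfy both, even if that interrupts a channel. If I assume that my channel reaches the oxide, I'll choose a token descum and lose the contacts.

A styrene-rich brush can turn carbon PS-wetting and still leave TEOS PMMA-wetting. Thinner grafting on oxide is a plausible explanation, no more. PMMA then lines the floor separately from the cylinder, with tens of nanometers of acid-proof PS between them. A neutral floor might avoid this, but that remedy rests on simulation, so I'll plan to etch through.

I'll section a developed sample for TEM and measure all the polymer beneath the opening. That thickness over the in-hole etch rate, plus overetch, sets my directional oxygen plasma time, provided enough mask remains. About 10 seconds can suffice in an inductively coupled tool, but ours needs its own calibration. After CHF3, I'll strip the mask and check opening and diameter in the oxide.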